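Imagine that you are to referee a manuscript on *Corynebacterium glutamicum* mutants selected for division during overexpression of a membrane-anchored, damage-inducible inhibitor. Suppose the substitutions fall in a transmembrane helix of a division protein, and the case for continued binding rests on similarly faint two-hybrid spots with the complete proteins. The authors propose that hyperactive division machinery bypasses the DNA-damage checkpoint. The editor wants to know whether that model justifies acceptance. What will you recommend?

Start with the premise on which the model depends, that the inhibitor still gets to its target. Those spots cannot establish it. In *Bacillus subtilis*, the FtsW substitutions V204F and P206L weaken association with the transmembrane segment of YneA, and overexpressed YneA stops visibly gathering at the septum. The full-length two-hybrid assay somehow overlooks this and gives the same weak colour. We should not presume that *Corynebacterium* follows suit, since activating mutations are a real route to resistance, but the authors' evidence fits either account.

So your first and most important request is for microscopy. Ask them to place each substitution at the native locus and image tagged inhibitor with a separate division marker, inducing parent and mutants identically. They should show by blotting that the fusion is intact and about equally abundant. If the rings are there and the inhibitor is diffuse, recruitment has failed, whatever their plates look like.

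Your second request is for a better binding probe. They should use truncations or domain swaps to seek a stable portion of the inhibitor that localizes by itself. It need not stop division. YneA's transmembrane segment does not, and it still reveals the weakened interaction. If they find such a portion, they should try it against wild-type and mutant targets, running full-length inhibitor and negative controls in parallel. Co-immunoprecipitation from *C. glutamicum* or split GFP would serve as confirmation.

Third, notice that the checkpoint claim goes beyond overexpression. FtsW P206L resists overexpressed YneA but gives no evident resistance when mitomycin C induces it. Ask for a direct test of division after DNA damage.

Then tell the editor how you will read the answers. Continued recruitment would justify investigating activation or tolerance, whereas lost recruitment with reduced segment binding would require rewriting the paper around impaired recruitment. Recommend major revision.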